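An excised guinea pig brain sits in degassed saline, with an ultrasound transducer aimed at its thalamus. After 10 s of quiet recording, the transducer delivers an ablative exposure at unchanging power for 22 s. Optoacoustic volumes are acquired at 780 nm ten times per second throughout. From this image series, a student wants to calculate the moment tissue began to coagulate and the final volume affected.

Optoacoustic amplitude is proportional to the Grüneisen parameter times absorption times the light arriving locally. The first factor grows roughly linearly with temperature. Steady heating opposed by heat loss therefore yields a fractional gain near A(1 − exp(−t/τ)), which never decreases.

Coagulation makes brain more scattering, probably cutting the third factor. Hence a decline under continued power points to damage, and intact surroundings may outshine the core. Neither high amplitude nor a steepening rise is a dependable marker.

It follows that we should test curve shape. Normalize each voxel to its baseline median, rejecting those that only fall as likely artifacts. Points of equal r = √(x² + y² + (z/h)²) heat similarly, where z is distance along the beam and h is focal length over width. Pool them in 0.4 mm shells.

The central turning point estimates onset. Fit each shell's 22 heated seconds, and find the outermost whose rise clears noise, is interrupted, and gives R² < 0.95. Inserting its inner and outer radii into (4/3)πhr³ gives a coarse volume range.

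Onset timing remains unverified and experience differs between labs, so check your classifications against stained sections.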